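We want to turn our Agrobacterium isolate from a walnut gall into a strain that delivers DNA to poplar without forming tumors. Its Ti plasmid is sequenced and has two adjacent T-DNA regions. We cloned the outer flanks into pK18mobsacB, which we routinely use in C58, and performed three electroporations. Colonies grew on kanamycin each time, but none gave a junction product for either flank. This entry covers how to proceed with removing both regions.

Switch to a replicating donor. A suicide plasmid can work in C58 and give no crossovers elsewhere. Without integrants, extra screening and stronger sucrose selection will not rescue it.

1. Plate the untransformed isolate on each candidate antibiotic. Native resistance may explain the kanamycin colonies, and the steps below require spectinomycin sensitivity.
2. Take a pVS1 backbone with no T-DNA borders, carrying sacB, eforRed and a suitable resistance gene. A maintained plasmid should have many more chances to recombine.
3. Add arms of about 1 kb from beyond the outermost borders, so that both regions are removed. Between them, put spectinomycin resistance and sfGFP, together flanked by FRT sites in the same orientation. Resistance no longer proves integration, so the colors must show which parts remain.
4. Electroporate and select on 100 µg/mL spectinomycin for three days at 28°C to establish the donor.
5. Grow about eight colonies overnight in separate liquid cultures without antibiotics. Do not streak straight onto sucrose, because plasmid loss can be poor.
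6. Plate on M9 with spectinomycin and 10% sucrose, which selects for the cassette and against the backbone.
7. Choose green colonies with no red, restreak on that medium, and wait for color to develop. Sucrose survival is insufficient, as one survivor in ten, or many more, may still carry the backbone.
8. Run PCR with primers outside both arms, so that free donor cannot give a false positive.
9. Introduce an unstable Flp plasmid. Loss of green and a shorter amplicon confirm excision, which leaves one FRT scar.
10. Grow without antibiotics and replica-plate to verify that the Flp plasmid is gone.
11. Sequence the genome to confirm the deletion and an otherwise intact Ti plasmid.
12. Check for absence of galls, with the parent as a positive control. Test reporter delivery separately, because a strain unable to transfer DNA also makes no galls.

This design has little track record and no established screening budget. Record the yield from each culture to plan any repeat.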